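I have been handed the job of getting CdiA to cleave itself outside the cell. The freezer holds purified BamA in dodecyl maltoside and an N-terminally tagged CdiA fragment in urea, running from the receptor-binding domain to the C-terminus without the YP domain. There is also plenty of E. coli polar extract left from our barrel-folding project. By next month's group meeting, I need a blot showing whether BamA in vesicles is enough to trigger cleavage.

The lipid is my biggest decision. Our extract supports BamA's folding activity, but CdiA seems only to dock on BamA and then insert itself, so that success tells me little. In extract I should expect no cleavage, and I might wrongly blame a missing partner. The fragment needs saturated C10–C14 phosphatidylcholine, and DMPC (14:0 PC) is best, so I will order that.

Will such a thin bilayer let CdiA in unaided? It will, but only modestly. I expect about a tenth to cleave without BamA and 70% or more with it, and matched empty liposomes will check this.

I will mix 40 µl of sonicated DMPC (20 mg/ml) with 200 µl of 10 µM BamA, ice it for five minutes, and chill it for 30 minutes in 8 ml of detergent-free buffer. After two hours at 250,000 × g, I will resuspend in 200 µl and sonicate. Then 2.5 µM BamA and 1 µM CdiA get four hours at a steady 25 °C, and my tag blot gives cleaved/(cleaved + uncleaved).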